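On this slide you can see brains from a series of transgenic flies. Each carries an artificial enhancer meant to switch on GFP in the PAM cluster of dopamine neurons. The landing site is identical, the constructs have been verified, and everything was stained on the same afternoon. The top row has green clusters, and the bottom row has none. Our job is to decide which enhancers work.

Now, what tells you that the bottom row still has PAM neurons? Nothing does. Those flies could have lost the cells or changed their identity, and every control I mentioned would look just the same.

So you stain those very lines for tyrosine hydroxylase together with GFP, and compare the PAM region with a green line. When the marker is normal and GFP is absent, you may say the enhancer has no detectable activity at that age. When both are gone, you write "inconclusive," because the enhancer may never have had the right cells to work in.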